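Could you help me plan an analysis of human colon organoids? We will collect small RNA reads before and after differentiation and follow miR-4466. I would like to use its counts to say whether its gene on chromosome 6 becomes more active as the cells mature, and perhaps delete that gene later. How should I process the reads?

Most people would filter out rRNA, map to hg38 and credit chromosome 6. That hides a candidate source, because miR-4466 also matches ribosomal repeats that hg38 mostly lacks. These are transcribed in cultured human cells, though they may yield no mature microRNA. Labs' findings disagree, and the similarly matching miR-1275 loses its RT-qPCR signal after deletion of its annotated gene in MCF-7 cells.

For your organoids, search hs1, retain rRNA and multimapping reads, and leave shared reads unassigned. Credit chromosome 6 as the main source if deleting that gene removes the mature RNA.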